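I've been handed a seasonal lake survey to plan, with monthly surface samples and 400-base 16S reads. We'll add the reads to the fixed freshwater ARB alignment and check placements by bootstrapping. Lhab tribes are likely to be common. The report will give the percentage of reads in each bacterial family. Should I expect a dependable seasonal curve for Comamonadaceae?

My check recycles the input it is supposed to vouch for, so an error there would survive every round. That matters when the distinction sought is small enough for the error to overturn. Neighbouring genera here differ by few bases, and Lhab-A2 appears to contain *Polaromonas* relatives as well as true *Limnohabitans*. A genus curve built on that label could run too high.

Our report stops at families, though. Both lineages belong to Comamonadaceae, so a read confused between them lands in the same total. The ordinary procedure is generally adequate at this rank.

I expect dependable family assignments, and see no need for realignment or trials at different sequence lengths. I'll keep the curated alignment, place the reads as usual, sum them by family, and plot the monthly percentages.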